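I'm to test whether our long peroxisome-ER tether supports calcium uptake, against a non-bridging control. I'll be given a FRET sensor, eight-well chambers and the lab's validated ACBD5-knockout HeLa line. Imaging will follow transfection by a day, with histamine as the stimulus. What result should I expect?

Whenever I add a function, I ask whether something already provides it, since that would shrink the apparent benefit. Iron in a medium can hide a bacterial mutant's need for manganese, possibly by serving in the same enzymes.

For synthetic tethers, the probable stand-in is native ACBD5, whose contacts can make unlike constructs look alike. But that requires ACBD5 protein, and this line has none. Nor am I comparing linkers, whose effects on targeting and position could be mistaken for spacing.

I expect weak uptake in the control and, judging from depleted cells, probably a partial recovery with the tether. I'll run it as handed over, with 100 µM histamine in calcium-free buffer, and report baseline, peak and rise.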